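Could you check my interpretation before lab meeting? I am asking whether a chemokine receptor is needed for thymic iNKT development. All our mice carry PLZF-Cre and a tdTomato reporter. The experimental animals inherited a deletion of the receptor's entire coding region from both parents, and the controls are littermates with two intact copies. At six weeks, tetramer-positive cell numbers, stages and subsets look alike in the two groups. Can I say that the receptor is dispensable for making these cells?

A knockout tests a developmental step only if the protein is gone when cells reach that step. This becomes a problem when PLZF-Cre has to remove a floxed gene, because excision can be late or incomplete and previously made protein can carry cells through.

Your animals inherited two null alleles, so their thymocytes never made the receptor. Cre only switches on your label. There is no delay to measure, and you can go ahead with the ordinary comparison.

Gate on tetramer and TCRβ in the same way for both groups. Multiply the iNKT frequency among live thymocytes by the total live count to get a number per thymus, and do likewise for each stage and subset. Treat each mouse as one replicate, account for litter and sex, and report the differences with confidence intervals.

If those intervals exclude a reduction you would care about, your reading is right. Say that the receptor is dispensable for generating normal thymic iNKT numbers and subsets at this age under your conditions.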